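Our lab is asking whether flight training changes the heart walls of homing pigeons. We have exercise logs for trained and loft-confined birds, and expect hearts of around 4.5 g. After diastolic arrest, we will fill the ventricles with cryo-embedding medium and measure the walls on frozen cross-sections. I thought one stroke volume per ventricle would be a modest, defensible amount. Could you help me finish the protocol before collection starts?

Halve that amount. A whole stroke volume sounds cautious, yet it can split the thin right free wall as the specimen freezes. Expansion of the medium against hardened tissue is the likely cause, so a normal appearance at the bench guarantees nothing.

1. Weigh each heart and predict its stroke volume as 0.175 × M^1.05 mL, where M is in grams. At 4.5 g, the prediction is about 0.85 mL, so each ventricle receives about 0.42 mL.
2. Try this on surplus pigeon hearts, since the rule has limited support and may not transfer between species. Use less if you find tears. If chambers flatten, rule out leakage first. Apply the final fraction to trained and confined birds alike.
3. Freeze with the long axis aligned, and take calibrated images of transverse faces 500 micrometres apart.
4. In untorn hearts, choose the final two consecutive faces showing the muscular right atrioventricular valve as you approach the apex. On each, average ten thicknesses per free wall and divide by 2 × √(A/π), with A the total section area.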